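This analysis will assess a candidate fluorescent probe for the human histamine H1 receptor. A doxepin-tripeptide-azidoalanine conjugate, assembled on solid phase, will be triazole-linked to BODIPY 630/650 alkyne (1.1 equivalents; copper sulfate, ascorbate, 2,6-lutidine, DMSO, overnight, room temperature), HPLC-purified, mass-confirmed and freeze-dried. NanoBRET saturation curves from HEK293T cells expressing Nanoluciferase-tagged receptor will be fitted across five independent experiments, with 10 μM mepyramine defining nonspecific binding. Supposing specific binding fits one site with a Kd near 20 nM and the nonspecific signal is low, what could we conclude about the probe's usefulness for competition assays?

The probe spends a night with copper and ascorbate, which could damage some dye, but HPLC and mass confirmation select the intact conjugate. It then meets the receptor carrying a triazole where an amide is usual. That ring could alter binding, but it lies a peptide spacer away from doxepin, and any penalty is already included in the measured 20 nM Kd.

Once in the well, some lipophilic probe enters membranes, but efficient energy transfer requires it to sit within roughly 10 nm of Nanoluciferase. The low signal remaining with mepyramine shows that these bystanders contribute little. A receptor-bound molecule may linger, as doxepin does, so an early reading could catch it still exchanging with competitor. This matters only if incubation is short relative to its residence time, and is handled by adding both ligands together and reading at a stable plateau.

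The result would support the probe as a useful tracer for H1 NanoBRET competition assays, with saturable, displaceable binding and a good signal window. About 20 nM probe would occupy half the receptors, making Ki approximately half the IC50 at equilibrium. A panel of known H1 ligands is the natural next step.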